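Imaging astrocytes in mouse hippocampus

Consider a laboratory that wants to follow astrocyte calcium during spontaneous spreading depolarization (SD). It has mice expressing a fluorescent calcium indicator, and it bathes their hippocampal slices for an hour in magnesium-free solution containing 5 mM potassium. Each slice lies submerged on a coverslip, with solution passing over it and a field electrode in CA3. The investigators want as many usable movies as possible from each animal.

Raise the slice on a mesh so that solution flows beneath it as well as above. Roughly four in five mouse slices then produce SD, against one in five with flow over the top alone. Better oxygenation is the likely, though unproven, reason. An excitatory solution is not enough, because chamber and species largely determine the outcome. Do not substitute rats, whose submerged slices give seizure-like events about three quarters of the time but little or no SD, even when young and perfused on both sides. These rates are approximate, so confirm them in a pilot.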